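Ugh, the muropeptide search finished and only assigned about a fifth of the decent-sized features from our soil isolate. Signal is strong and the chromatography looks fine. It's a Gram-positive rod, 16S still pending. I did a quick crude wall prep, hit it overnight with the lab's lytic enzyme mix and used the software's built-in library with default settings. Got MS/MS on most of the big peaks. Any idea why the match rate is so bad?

Most likely the built-in library doesn't contain your organism's peptidoglycan. Gram-positives vary widely in their diamino acid, bridges and amidation, and one difference shifts nearly every mass.

Your MS/MS is the quickest way to sort it out. Filter for the GlcNAc ion at m/z 204.087 or a loss of 203.079, then inspect the ten biggest unassigned peaks.

- If they contain sugar, suspect the library. Look for offsets from amidation (minus 0.984), deacetylation (minus 42.011), O-acetylation (plus 42.011) or bridge residues. Work out the main monomer by hand, then build a custom library with its dimers and trimers. Check the reduction setting first, since a mismatch costs 2.016 per reducing end.
- If they lack sugar but are rich in alanine and glutamate or glutamine, your mix or the crude walls may contain amidases or endopeptidases. Allow those cleavages, including stems missing the first L-Ala (minus 71.037 each), or digest SDS-boiled, washed walls with mutanolysin alone. Check residue order in the fragments, since a tetrapeptide missing that alanine weighs the same as an untrimmed tripeptide.
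- If they look like ordinary peptides or phosphate-rich repeats, you have protein or teichoic acid carryover. Add boiling SDS, protease and acid stripping to the prep.

Collapse adducts, charge states and in-source fragments before recounting, because they inflate the unmatched fraction. If it's still obscure, run amino acid analysis on cleaned, hydrolyzed walls, and look up the genus's wall type once the 16S arrives.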